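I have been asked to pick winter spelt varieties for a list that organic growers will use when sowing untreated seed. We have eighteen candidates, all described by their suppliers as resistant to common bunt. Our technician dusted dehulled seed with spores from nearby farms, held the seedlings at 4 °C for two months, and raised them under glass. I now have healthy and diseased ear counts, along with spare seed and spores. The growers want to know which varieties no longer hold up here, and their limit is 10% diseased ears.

I could sort the sheet and strike out everything above 10%, but that limit belongs to field plots. In bread wheat, long constant chilling followed by indoor growth can push lines over it even though they resist the same spores outdoors. Spelt is close enough that I cannot assume it escapes this. Any rejection has to come from the field.

Would good checks reassure me? Not much. A susceptible check is already near its ceiling, and very strong resistance stays clean in either place. Even the ranking could look right while varieties in between cross the limit.

So this is what I need to do:

1. I will coat seed of all eighteen, plus susceptible and resistant checks, with the saved spores at about 0.75 g per 100 g.
2. I will sow outside in autumn, in soil at 5–10 °C, using at least two randomized blocks and roughly 140 plants per plot, and repeat the next year.
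3. I will calculate 100 × bunted ears / total ears, counting an ear if even one spikelet is bunted. If the susceptible check falls below about 50%, I will distrust that season's passes.
4. I will reject varieties that repeatedly exceed 10% outside and keep those that stay at or below it. Borderline or conflicting cases get another field season, since a higher indoor score could reflect either the fungus or the conditions.
5. I will keep varieties that fail only under glass, marked as possibly environment-sensitive. If one cannot overwinter, its indoor failure stays unresolved.

The evidence for this effect is thin even in wheat, and cold is only the probable cause. Comparing both sets of verdicts, variety by variety, will show whether it matters for our spelt. I cannot simply subtract a correction, because resistances respond differently. For now, the growers get a provisional ranking that covers only our common bunt spores.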